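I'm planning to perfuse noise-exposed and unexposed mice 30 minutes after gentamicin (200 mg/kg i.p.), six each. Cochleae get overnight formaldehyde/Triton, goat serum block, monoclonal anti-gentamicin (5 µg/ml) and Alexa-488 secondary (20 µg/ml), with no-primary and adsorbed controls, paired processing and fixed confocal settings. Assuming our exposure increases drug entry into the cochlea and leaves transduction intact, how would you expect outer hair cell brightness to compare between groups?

After injection, gentamicin reaches the blood within minutes and stays high for much of the half hour. It crosses the blood-labyrinth barrier slowly, reaches endolymph, and is driven through open transduction channels into outer hair cells, which clear very little of it over this period. At perfusion, each cell therefore holds a running total of its recent exposure.

One concern is that 200 mg/kg might saturate uptake in both groups. That would require endolymph concentrations well above the half-saturating level for channel entry, roughly ten micromolar or more. Although plasma may reach several hundred micromolar, early endolymph levels should be only a small fraction of that. Some compression is possible, but additional delivery should still produce additional uptake. Thirty minutes is also too short for appreciable drug-induced hair cell loss.

The other concern is that Triton could release the drug before it is fixed. However, gentamicin carries several amines, binds anionic lipids and other cell constituents, and begins crosslinking during fixative perfusion, before the overnight incubation. Some will be lost, but erasing the difference would require preferential loss from exposed cochleae, which paired processing gives little reason to expect.

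Outer hair cells should therefore be brighter in the noise-exposed mice, probably most clearly toward the base, with the no-primary and adsorbed controls remaining dim. Matched cochlear positions should be compared after background subtraction. The direction should be reliable, although indirect immunofluorescence may understate the fold increase in drug content.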